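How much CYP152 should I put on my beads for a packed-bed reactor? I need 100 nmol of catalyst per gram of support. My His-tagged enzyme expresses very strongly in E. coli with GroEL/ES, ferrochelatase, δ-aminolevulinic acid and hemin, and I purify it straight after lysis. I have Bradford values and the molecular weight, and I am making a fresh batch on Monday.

Dose by heme, and improve Monday's batch first. Those supplements can still leave around half your protein without cofactor, wasting space on the beads. Stir hemin into the cleared lysate at 20 mg per gram of total protein, allow 16 hours, then spin, purify and desalt. That should deliver roughly 50% more holoenzyme, with a quarter of the sites still vacant. Measure heme by pyridine hemochromagen and aim for 100 nmol bound per gram. Verify turnover per heme against untreated enzyme, because equal activity has not been established.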